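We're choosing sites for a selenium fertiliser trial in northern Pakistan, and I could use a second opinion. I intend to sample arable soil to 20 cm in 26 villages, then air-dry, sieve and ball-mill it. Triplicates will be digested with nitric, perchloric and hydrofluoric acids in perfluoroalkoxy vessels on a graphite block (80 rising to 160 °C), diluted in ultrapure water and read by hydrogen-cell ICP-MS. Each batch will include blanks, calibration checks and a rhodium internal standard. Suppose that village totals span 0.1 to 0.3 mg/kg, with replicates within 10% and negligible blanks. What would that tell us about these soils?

My first question is whether the digestion could make ordinary soils look poor in selenium, since tight replicates and clean blanks would not reveal a consistent loss. Selenium can volatilise if a digest chars or bakes dry, but nitric and perchloric acids keep it in oxidised, relatively involatile forms, and 160 °C is moderate. Hydrofluoric acid opens the silicates, so little should remain undissolved. To disguise soils holding 0.6 mg/kg, I'd have to lose half to five-sixths of the selenium reproducibly, which is unlikely with this chemistry.

Then I think about the measurement. Hydrogen removes the main argon dimer interference, and rhodium tracks drift and much of the matrix suppression. Doubly charged rare earths, particularly gadolinium, can still add signal, which might affect the ranking of similar villages. However, that would make the true values lower still. I'd monitor gadolinium and include a certified low-selenium soil to document accuracy, without expecting either to overturn the picture.

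I would read these as low-selenium soils, below the rough world average of 0.4 mg/kg and in a range often associated with low-selenium crops. The threefold spread comfortably exceeds the replicate variation, although close neighbours in the ranking cannot be separated. All the villages are reasonable candidates for a fertiliser trial. Because totals do not measure plant availability, which also depends on pH, organic matter and iron oxides, I'd favour the lower end and make the final choice using grain selenium, extractable selenium and soil pH.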